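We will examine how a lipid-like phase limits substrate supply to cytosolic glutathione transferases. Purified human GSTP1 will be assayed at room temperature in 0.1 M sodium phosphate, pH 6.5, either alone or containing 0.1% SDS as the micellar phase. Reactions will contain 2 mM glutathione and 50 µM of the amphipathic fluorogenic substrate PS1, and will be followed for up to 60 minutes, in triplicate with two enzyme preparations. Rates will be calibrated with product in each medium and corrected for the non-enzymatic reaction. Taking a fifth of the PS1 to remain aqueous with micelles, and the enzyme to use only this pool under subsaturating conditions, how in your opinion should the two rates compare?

The partition calculation is simple. If a fifth of the PS1 remains aqueous, the enzyme sees 10 µM instead of 50 µM, and under subsaturating conditions the rate falls to a fifth. This assumes that the same amount of active enzyme is present in both media.

Suppose the experiment gave a misleading answer despite satisfactory controls. Product calibration would have corrected the fluorescence yield, and the blanks would have removed spontaneous conjugation. Neither contains information about whether GSTP1 is still working, and a second preparation would suffer any damage equally. The unchecked step is exposing the enzyme to the detergent.

That risk is large here. SDS at 0.1% is about 3.5 mM, above its critical micelle concentration of roughly 1 to 2 mM in this buffer. Micelles will form, but they coexist with millimolar free dodecyl sulfate, enough to bind cooperatively to many soluble proteins and disrupt them. GSTP1 needs a properly folded dimer and has a hydrophobic substrate site that also binds anionic amphiphiles. Losing only half the activity would turn a fivefold reduction into a tenfold one, and much greater loss is likely. Glutathione at 2 mM may stabilise the enzyme somewhat, but is unlikely to protect it against this much SDS.

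The corrected rate with SDS should therefore be far below a fifth of the buffer rate, probably near zero, perhaps after a brief initial phase. That would mainly reflect enzyme inactivation and could not be read as restricted substrate supply. The better design uses phospholipid vesicles or a mild non-ionic detergent such as Triton X-100, with the aqueous PS1 fraction measured again for that phase. Retained activity should be checked with a water-soluble substrate that partitions little, or with chlorodinitrobenzene after allowing for its partitioning. Only then should the initial rate ratio track the aqueous fraction.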